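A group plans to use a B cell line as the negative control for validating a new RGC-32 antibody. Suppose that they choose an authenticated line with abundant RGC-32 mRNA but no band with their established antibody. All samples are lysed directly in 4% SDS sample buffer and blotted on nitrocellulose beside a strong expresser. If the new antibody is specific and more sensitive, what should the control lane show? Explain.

Model answer: A mixed-up cell line is the obvious hazard for any control, but this one is authenticated.

Its status as a blank, however, rests entirely on a failure to detect something in an extract. When extraction is incomplete, a sample containing a little can pass for one containing nothing, until a better detector comes along. Here the cells transcribe the gene and may well make some protein. The lane could therefore show a faint, real band, and the group could discard a good antibody as cross-reactive.

This is a known difficulty with RGC-32 in B cell lines. Lysis in 4% SDS does not ensure complete recovery, and lines that look negative can prove to be low expressers once the buffer includes 300 mM NaCl.

Before accepting the control, the group should lyse equal pellets of both lines with and without 300 mM NaCl, using 50 µL per million cells and identical sonication and heating. They should probe equal cell equivalents on one membrane with the established antibody. If salt reproducibly exposes a band that knockdown diminishes, the line is unsuitable as a negative, and the validation should proceed with salt in every lysate.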